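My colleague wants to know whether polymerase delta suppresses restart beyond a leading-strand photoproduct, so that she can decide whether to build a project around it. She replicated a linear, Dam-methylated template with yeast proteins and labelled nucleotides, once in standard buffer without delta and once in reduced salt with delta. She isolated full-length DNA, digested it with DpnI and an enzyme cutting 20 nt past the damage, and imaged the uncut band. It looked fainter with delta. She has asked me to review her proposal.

Reduced salt with delta is the very condition under which fewer lagging-strand daughters seem to survive such a digest. Those daughters can resist a cut at 20 nt, so her fainter band could reflect less contamination with unchanged restart. The evidence for this effect is qualitative, and its cause is unknown.

She should match the salt and add unique sites for two more enzymes, at about 50 and 85 nt, since re-priming gaps can extend farther than that. After trimming near the origin, she should digest full-length DNA with DpnI plus one, two or all three enzymes, then run native and denaturing dimensions.

With ligase omitted, Okazaki fragments mark contaminants, while a stalled strand paired with a restart strand marks re-priming. Cleavage far downstream cannot separate them, because both daughters are duplex there.

She should compare restart strands using the shortest window that clears Okazaki signal in both conditions. Both leading-strand products must disappear without damage and without an origin-firing factor. Even then, the signals are lower bounds, and shorter gaps could mimic suppression.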